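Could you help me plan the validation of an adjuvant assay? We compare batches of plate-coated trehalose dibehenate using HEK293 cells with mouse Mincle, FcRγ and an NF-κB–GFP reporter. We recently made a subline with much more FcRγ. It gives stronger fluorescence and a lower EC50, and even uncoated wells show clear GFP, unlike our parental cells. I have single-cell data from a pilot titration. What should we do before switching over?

First find out what drives the uncoated wells. They still contain the culture's own glycans and glycolipids, and abundant adaptor can make weak recognition visible. I would suspect that before spontaneous signaling. However, the support comes from one dectin-2 line, so Mincle needs its own test.

1. Measure parental, Mincle-only, FcRγ-only and double-expressing cells. Receptor dependence is necessary for this explanation but doesn't demonstrate binding.
2. Find a small sugar that occupies Mincle without clustering it, and a nonbinding control. The dectin-2 pair is mannose and galactose at 25 mM each, but don't assume it transfers. Trehalose is a candidate here. Verify that your competitor inhibits the response to coated ligand and your control doesn't.
3. Grow the subline in competitor, equimolar control or normal medium for about 48 hours, since stored GFP would mask a short treatment. Read by flow after a 16-hour mock stimulation.
4. Confirm that the competitor spares an unrelated response, such as that to TNF.
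5. Report a competitor-specific decrease as likely self-recognition. It won't distinguish ligands on the same cell, on neighbors or in serum. Residual GFP may reflect incomplete blocking, slow clearance or spontaneous activity.

Then check whether the subline resolves doses better. Sensitization can widen the spread between cells enough to lose information even as the curve moves up and left.

6. Acquire around 100,000 cells per line over nine or ten coating amounts, spanning zero to saturation.
7. Bin the fluorescence. With H = −Σp log₂p, find the dose probabilities that maximize H(dose) + H(GFP) − H(dose, GFP). That maximum is the capacity.
8. Remove sparse-bin bias by resampling at several sizes N and extrapolating linearly to 1/N = 0. Choose binning that gives stable estimates and nearly zero bits for randomized data.
9. Compare signal power, the variance of per-dose means, with noise power, the average per-dose variance, to see what changed.

If capacity falls, keep your original line for comparing batches.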